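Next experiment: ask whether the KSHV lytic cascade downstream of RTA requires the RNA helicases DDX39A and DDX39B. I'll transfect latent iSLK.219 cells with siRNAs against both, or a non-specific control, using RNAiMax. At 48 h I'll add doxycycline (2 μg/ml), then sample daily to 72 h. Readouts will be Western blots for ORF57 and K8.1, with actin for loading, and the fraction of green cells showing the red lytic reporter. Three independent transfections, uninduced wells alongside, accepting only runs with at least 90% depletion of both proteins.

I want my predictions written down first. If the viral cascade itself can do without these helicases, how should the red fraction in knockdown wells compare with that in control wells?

Let's draw what has to happen for a cell to turn red. Doxycycline switches on an RTA transgene in the host genome, and that message must be exported and translated. RTA then activates the PAN promoter driving RFP, whose message must also be exported and translated. So we need two rounds of new gene expression, and neither requires the downstream viral cascade.

Now we add the knockdown. DDX39A and DDX39B are largely redundant mRNA export factors, and removing both causes broad nuclear retention of mRNA. We add doxycycline after 48 hours of depletion, so the trigger has to work when export is already compromised. Could enough RTA get through anyway? Transcripts differ in their dependence, but with at least 90% of both proteins gone, a substantial shortfall is likely, and RFP faces the same obstacle. Less RTA would also lower ORF57 and K8.1, so all three readouts could agree without showing any downstream requirement.

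Would our controls warn us? GFP and actin are stable proteins that accumulated beforehand, so both can look reassuring while new expression fails. Uninduced wells only give us the background. We also reach five days after transfection, when double depletion may well be killing cells, so we should track viability and give most weight to the early samples.

Our written prediction should therefore be a lower red fraction in knockdown wells, even if the cascade itself can do without the helicases. We can't predict the size of the drop. To interpret it, we should blot for RTA early, before viral feedback contributes much, and test an unrelated doxycycline-inducible reporter under the same knockdown. If RTA falls, we need to compare at matched RTA protein, for example by lowering doxycycline in the controls. Only a loss of viral products at matched RTA, beyond the general expression defect, would support a specific downstream requirement.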